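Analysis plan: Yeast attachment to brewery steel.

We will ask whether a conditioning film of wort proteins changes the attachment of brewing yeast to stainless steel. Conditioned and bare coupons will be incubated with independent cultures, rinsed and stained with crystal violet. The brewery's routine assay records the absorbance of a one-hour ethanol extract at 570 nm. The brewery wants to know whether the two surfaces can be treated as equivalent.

Each reading arises from two events: dye binds to the deposit, and solvent releases some of it. Conditioning could affect either. A heavier deposit that releases a smaller share could therefore match the control with excellent precision.

We will accordingly follow ethanol with an equal volume of 10% acetic acid on every coupon for one hour, reading at 570 nm against the acid. If color remains, all groups will receive further rounds until readings approach the blank. Uninoculated coupons of both types will provide background corrections.

The primary outcome will be dye mass summed across fractions. Each mass equals corrected absorbance × dilution factor × volume / the standard-curve slope for that solvent. We will also report the fractions separately. Equivalence will require the confidence interval for the difference in totals to lie within a margin agreed beforehand.

We do not know whether retention differs for yeast on steel, so we will check ethanol's share of the total in each group. Statements about yeast numbers will require separate counts, because other deposited material also stains.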